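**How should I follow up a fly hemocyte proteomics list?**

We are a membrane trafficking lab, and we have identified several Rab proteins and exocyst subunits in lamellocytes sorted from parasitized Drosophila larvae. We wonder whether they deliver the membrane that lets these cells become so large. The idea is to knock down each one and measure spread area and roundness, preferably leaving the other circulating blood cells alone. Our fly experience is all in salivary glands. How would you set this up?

Build the experiment around Tep4-Gal4 (Bloomington 76750). It is usually described as a progenitor line, but it also works in lamellocytes, where it can deplete a protein while surrounding plasmatocytes keep theirs.

A stock search will probably suggest atilla-Gal4 or msnF9-Gal4. Both begin expressing only as the cells differentiate, leaving little time for existing Rab protein to decay, and atilla-Gal4 is weaker than Tep4-Gal4 even in finished lamellocytes. You would risk discarding real candidates. Among the general blood drivers, HmlΔ-Gal4 is silent in your cells, and Hemese-Gal4 hits plasmatocytes as well.

1. Mate Tep4-Gal4 flies, preferably carrying UAS-Lifeact-GFP, to two or more RNAi lines per candidate. Begin at 25°C.
2. Include luciferase RNAi for comparison and Rac2, Cdc42 or frl RNAi to prove that the assay works. Expect star-shaped cells from those three. The familiar WAVE and Arp2/3 controls leave lamellocyte shape intact.
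3. Collect hemolymph from parasitized third instars. Prepupae have larger, more elongated lamellocytes and would distort your area data.
4. Let the cells settle for one hour on glass coated with 0.5 mg/ml concanavalin A, then fix and stain with anti-Atilla and phalloidin.
5. Record area and calculate circularity as 4π × area / perimeter². Score dorsal ruffles independently, because outlines miss them.
6. Where antibodies exist, look for loss of the target in lamellocytes beside plasmatocytes that still stain. Atilla and GFP levels should stay at control values.

Step 6 matters because depletion is documented for Frl and WAVE, and your proteins may behave differently. The evidence for driver strength comes from reporters rather than knockdown. You can check it by crossing each driver to the same nuclear reporter and measuring background-normalized lamellocyte intensity.

Progenitors may also need trafficking genes, so try a later driver if lamellocyte counts fall. Any claim about wasp defense requires its own encapsulation assay.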